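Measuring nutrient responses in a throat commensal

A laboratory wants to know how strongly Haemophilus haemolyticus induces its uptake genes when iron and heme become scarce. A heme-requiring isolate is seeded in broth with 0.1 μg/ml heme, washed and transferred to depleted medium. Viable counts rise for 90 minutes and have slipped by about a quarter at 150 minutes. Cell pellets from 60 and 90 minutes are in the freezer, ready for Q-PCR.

The pellets seem safe because they came from growing cultures, but the later decline puts both in doubt. In the related H. influenzae, heme-starved cells can give RNA too erratic for Q-PCR even at peak counts, probably because heme reserves run short before plating reveals it. The remedy lies in the seed culture.

1. Grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme concentrations, including 0.1 and 2 μg/ml.
2. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine, adding no heme.
3. Count viable cells every 30 minutes until well after the last harvest. Let any reproducible fall, however modest, cast doubt on the samples before it.
4. Compare total RNA and target transcript yields among independent cultures at every harvest, including the earliest.
5. Confirm that known uptake genes rise during depletion and fall when iron and heme are restored, while a control stays level. In H. influenzae, the markers are hitA, tbp1 and hxuC, with ompP2 as the control and gyrA as the reference. Verify suitable equivalents in the commensal.
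6. Calculate fold change as 2^(−ΔΔCt), where ΔCt is target minus reference Ct and ΔΔCt is depleted minus replete ΔCt. Look for at least severalfold induction.
7. Adopt the lowest seed concentration that gives sustained viability, reproducible RNA and clear regulation, and collect fresh pellets.

About 2 μg/ml is a starting point for sensitive H. influenzae, and it must be retested in another species. The size and onset of the RNA problem are poorly defined, so counts cannot identify a safe earlier harvest. Only the replicate comparison shows whether a time point is usable. If further isolates are to be compared, give them all one seed concentration that they tolerate.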